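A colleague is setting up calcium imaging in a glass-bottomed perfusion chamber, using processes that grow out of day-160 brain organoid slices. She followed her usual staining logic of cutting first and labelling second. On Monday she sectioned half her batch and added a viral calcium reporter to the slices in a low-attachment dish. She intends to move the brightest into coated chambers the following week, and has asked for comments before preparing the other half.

The week spent waiting for fluorescence is the weak point. The chamber floor is coated glass, and slices kept in suspension for several days can fail to grip it. A bright slice that drifts away provides no outgrowth to record.

For the remaining half, reverse the order. Add the reporter to intact organoids 48 hours before sectioning, which labels cells near the rim. Have the chambers coated by cutting time. Section at 200–250 µm, rest the slices in the incubator for 1–3 hours, and place them on the glass that same day. Check that they stay put at the two-day medium change, and look for processes by about day four.

Whole organoids of this age will probably contain necrotic tissue, but that is no reason to cut sooner. It generally falls away, and the remaining ring can anchor and sprout.

Monday's slices could be recut to expose a fresh face, although that rescue is untested. Evidence on timing is also sparse, so plating them beside the fresh ones would be a useful check in her chambers.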